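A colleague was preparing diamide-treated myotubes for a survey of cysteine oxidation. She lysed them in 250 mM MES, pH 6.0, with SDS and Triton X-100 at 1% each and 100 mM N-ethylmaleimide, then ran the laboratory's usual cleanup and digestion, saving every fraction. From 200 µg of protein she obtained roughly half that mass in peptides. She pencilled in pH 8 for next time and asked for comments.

Peptide yield reflects binding, washing, digestion and elution together, so recovering half does not implicate acidity. In SP3, where ethanol deposits denatured protein on carboxylate beads, this lysate should bind at around 90% or better, like charges notwithstanding.

She should stay at pH 6.0, using ten parts beads to one part protein by mass and about 63% ethanol. To isolate binding loss, she should assay the first supernatant against matching standards, multiply concentration by volume and divide by 200 µg. A result near 0.1 or lower means capture is working.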